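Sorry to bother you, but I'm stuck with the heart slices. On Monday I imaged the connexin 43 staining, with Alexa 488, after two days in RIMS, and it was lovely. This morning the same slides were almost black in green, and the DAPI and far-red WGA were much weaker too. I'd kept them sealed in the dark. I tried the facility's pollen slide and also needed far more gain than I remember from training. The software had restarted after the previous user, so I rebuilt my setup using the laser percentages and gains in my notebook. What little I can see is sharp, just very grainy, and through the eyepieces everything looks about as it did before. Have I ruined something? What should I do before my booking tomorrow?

Your slides are very probably fine. They look unchanged through the eyepieces and the pollen is dim too, which points to the confocal. My best bet is that the restart left the pinhole much smaller than on Monday, since that gives sharp, grainy images in every channel. Laser percentage and gain alone don't recreate a setup.

1. Today, open Monday's and this morning's raw files in the microscope software or Fiji with Bio-Formats, and compare the metadata. Look at the pinhole first, then the emission windows, dichroic, detector type and mode, and any laser attenuation or low-power setting. Check the objective, dwell time and averaging or accumulation too.
2. Send the facility manager both files and mention the pollen result. Ask whether anything has changed, and whether they have reference settings for that slide.
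3. Tomorrow, let the lasers warm up, open Monday's file and load its settings with Reuse or your software's equivalent. Confirm that the pinhole actually returns to Monday's value, or use 1 Airy unit if you can't find it.
4. Image the pollen, then a fresh area of heart, using Monday's display range for the heart. If the brightness is back, carry on.
5. If it's still dim with matching settings, open the pinhole gradually on the pollen. Some brightening is normal, but getting a usable image only when it's wide open suggests misalignment. If it stays weak throughout, laser delivery or detection is more likely. Both are jobs for the staff, so ask them to check alignment and power at the objective, and to move you to another confocal if needed.

Meanwhile, keep the slides sealed and dark, and avoid turning up the laser to compensate, because that could really bleach them. Leave this morning's images out of any intensity comparisons. Once it's working, save a named configuration and take a quick pollen image each session, so you have a benchmark if this happens again.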